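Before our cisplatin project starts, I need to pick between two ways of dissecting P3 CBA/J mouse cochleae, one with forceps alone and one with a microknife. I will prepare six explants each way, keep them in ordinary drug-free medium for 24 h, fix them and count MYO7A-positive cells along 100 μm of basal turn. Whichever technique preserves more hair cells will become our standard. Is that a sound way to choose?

Yes, it is. MYO7A counts mislead after cisplatin exposure: in neonatal mouse cochlear explants, a day at 500 μM leaves the stain barely detectable although nearly all hair cells remain, so survival is then scored by phalloidin and intact nuclei. Your explants spend their whole day in drug-free medium, so that fading has nothing to trigger it, whatever its mechanism. Count the MYO7A-positive cells in the same basal region of each explant, average the six organs in each group, and adopt the dissection that leaves more hair cells.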